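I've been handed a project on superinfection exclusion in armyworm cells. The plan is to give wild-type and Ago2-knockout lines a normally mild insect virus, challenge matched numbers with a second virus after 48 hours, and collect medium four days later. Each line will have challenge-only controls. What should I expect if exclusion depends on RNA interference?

My first thought is that challenger titres should recover in the knockout. But the treatment lasts six days, in cells stripped of a protection. Harm accumulates, and eventually cells fail at any task I set them. A protein fragment used to study axon regrowth has this drawback: neurons tolerate it briefly, but over days some die and inflate the count of those that never sprout.

If my knockouts decline, their titres could stay low or fall further, and I'd reject a correct hypothesis.

I don't know that armyworm cells will decline. Mosquito cells without RNA interference can, severely, under an otherwise harmless insect-specific flavivirus, and this probably passes for exclusion despite matched numbers and agreeing controls. So I'll follow each line with the first virus alone until harvest, checking appearance and MTT signal against its own mock. Looking healthy at challenge won't be enough. Only with comparable viability through day six can continued suppression count as evidence that Ago2 is unnecessary.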